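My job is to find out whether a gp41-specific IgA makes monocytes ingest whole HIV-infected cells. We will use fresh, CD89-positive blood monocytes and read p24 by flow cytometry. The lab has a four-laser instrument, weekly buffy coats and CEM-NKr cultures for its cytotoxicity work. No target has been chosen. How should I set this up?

The usual concern with IgA is a missing receptor, but these monocytes carry CD89.

What remains open is the object that one cell must fit inside itself. Binding can succeed while engulfment stalls if that object is too bulky, and a killing assay would never reveal the problem. Our handy CEM-NKr cells are larger than monocytes, so I could get a flat titration and wrongly dismiss the IgA.

That line can give no measurable uptake even when well infected, probably owing to its size. I will therefore use the smaller primary CD4+ T cells, activated with phytohemagglutinin for 48 hours and taken three to four days after infection. Having 10–40% p24-positive is enough. Each well gets 30,000 targets, coated for 30 minutes with 0.05–1 µg/mL antibody, then 90,000 labeled monocytes for three hours. I will subtract the isotype signal and confirm that positive monocytes lack surface CD3. Since other labs' findings vary, I will compare both targets directly before believing any negative from the line.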